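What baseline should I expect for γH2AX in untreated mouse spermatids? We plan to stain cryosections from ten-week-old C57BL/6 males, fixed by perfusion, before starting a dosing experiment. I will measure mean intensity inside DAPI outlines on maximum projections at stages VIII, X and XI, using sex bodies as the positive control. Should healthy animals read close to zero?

Many people would worry about breaks arising during a slow dissection, but perfusion fixes the tissue before you remove it.

Look instead at how the measurement assigns everything within a flat outline to one object. When two structures are stacked closely, stray label on either ends up in the same number. Your outlines will include the acrosome as well as chromatin, so any acrosomal staining would push the baseline upward, by an unknown amount, and look like spontaneous damage.

Expect real signal at stages X–XI regardless, because γH2AX accompanies chromatin remodeling at roughly steps 9–12. Stage VIII is less predictable. Anti-γH2AX may cross-react with the developing acrosome, giving a spot on round spermatids and perhaps a streak along elongating heads. This hasn't been confirmed, and some labs find no such spot. Your sex bodies would be bright in either case, and a no-primary slide would be dark.

To learn which baseline you have, co-stain with peanut agglutinin at about 5 µg/mL and replace the projections with confocal planes about 0.3 µm apart. See whether γH2AX follows the acrosome at each stage. Where it does, exclude the acrosome plus a margin set by measured blur. Where it doesn't, use the full DAPI outline. Then record a separate background-subtracted baseline for each step.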